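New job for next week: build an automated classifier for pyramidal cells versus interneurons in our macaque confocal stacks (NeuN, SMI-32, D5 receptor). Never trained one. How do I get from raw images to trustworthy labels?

Segment the neurons on NeuN with Cellpose, label a sample by hand, and train a random forest on their measurements. The hard part is getting true labels, because SMI-32 misses many pyramidal cells and stains some large multipolar cells that are probably interneurons. A negative cell therefore isn't necessarily an interneuron, nor a big positive one pyramidal. If you have spare tissue, stain a few sections with your panel plus GAD67 (or GABA, if fixation suits it) as an independent reference. Otherwise, use pyramidal, putative interneuron and uncertain as your classes.

Start with about ten stacks spanning your animals, layers and staining batches. Run pretrained Cellpose in 3D with the correct voxel proportions, and inspect the masks in napari for merged or missed cells. Exclude cells cut by the stack edges and depths where staining fades. Then use scikit-image to measure volume, shape, and NeuN and SMI-32 intensity in and just around each soma. Keep D5 out of the features and hide it while labeling, or your receptor comparison becomes circular.

Label roughly 300 cells per class, scrolling through each to look for an apical dendrite pointing toward the pia. Label multipolar SMI-32 cells as uncertain unless another marker identifies them. Have a colleague independently label 100, and settle the rules wherever you disagree. Train in scikit-learn with about 500 trees and balanced class weights, using GAD67 only to set the labels so the model works on your existing stacks.

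Test by holding out whole animals, since cells from the same stack flatter the result. Check precision and recall for each class, aiming for around 90%, because calling everything pyramidal already scores about 75% accuracy. Review calls below about 0.8 probability, plus a random sample of the rest. If small pyramidal cells and interneurons remain confused, you need the extra marker throughout. For a route without coding, ilastik's object classification accepts the same masks.

Measure D5 only after freezing the model, and check an unstained section first, because macaque lipofuscin can look just like receptor puncta. If only a few cells classed as pyramidal carry D5, misclassified interneurons could account for them all. Recheck their dendrites and stain for D5 with neurogranin before reporting pyramidal expression.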